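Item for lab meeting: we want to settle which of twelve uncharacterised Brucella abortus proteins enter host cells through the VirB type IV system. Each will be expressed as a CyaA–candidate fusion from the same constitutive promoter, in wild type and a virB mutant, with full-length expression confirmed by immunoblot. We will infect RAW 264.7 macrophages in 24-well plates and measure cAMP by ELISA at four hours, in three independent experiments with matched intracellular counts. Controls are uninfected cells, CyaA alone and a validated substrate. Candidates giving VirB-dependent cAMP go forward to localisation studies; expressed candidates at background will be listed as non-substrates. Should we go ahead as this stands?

Your positive calls should be well protected. CyaA needs host calmodulin, so fusion protein that stays inside bacteria contributes little cAMP, and the virB mutant and CyaA alone cover nonspecific release. The mutant's survival defect could mimic VirB dependence, but you are sampling early and matching intracellular counts. Immunoblotting deals with absent or truncated fusions.

Four hours is fairly early, since VirB is induced after uptake as the vacuole acidifies. However, your validated substrate will show whether the system is working by then, and constitutive expression means candidates need not wait for their native promoters. A weakly delivered protein could still be missed, but that alone would not justify a full time course.

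The harder problem is that every candidate carries CyaA at the same end, the N terminus as you have written it. That suits substrates with a C-terminal secretion signal, as is common in type IV systems, but you cannot assume this of uncharacterised proteins. My recollection is that some Brucella effectors depend on N-terminal sequences for delivery, and that detection can vary with reporter position. Even without that precedent, placing a domain of about 400 residues ahead of a protein can mask a targeting sequence or disrupt chaperone binding. Such a fusion would be full length on the blot and at background in all three experiments, exactly like a true non-substrate. Your validated substrate shows only that its own signal tolerates the tag. Since you want to settle the status of all twelve, this could put real effectors on a list that nobody revisits.

Run the screen and advance the positives, but change how you handle the negatives, because the risk of false exclusion is real. Retest those candidates with CyaA at the opposite end, using the same controls, and report any that remain at background as "translocation not detected at four hours" instead of as non-substrates.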